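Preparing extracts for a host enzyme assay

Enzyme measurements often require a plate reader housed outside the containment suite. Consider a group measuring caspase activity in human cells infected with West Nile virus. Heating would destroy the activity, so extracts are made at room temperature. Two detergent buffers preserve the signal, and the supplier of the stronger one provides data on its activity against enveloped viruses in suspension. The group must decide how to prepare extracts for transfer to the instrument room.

The decision must rest on a test of the infected cells themselves. Neither detergent strength nor activity against suspended virus establishes that a lysate is safe. Hantavirus illustrates the danger, since infected monolayers can remain infectious in unheated 1% SDS while gentler 0.5% NP-40 leaves no detectable virus. That ranking has limited support and cannot be assumed for West Nile virus.

Treat replicate infected monolayers with each complete buffer for the intended time and at the intended temperature, pairing the most cells with the least liquid that routine work will allow. Treat a parallel infected culture with saline.

Remove the detergent by two cycles of dilution and 100-kDa ultrafiltration, handling the saline control identically. Micelles may stay above the membrane, so add a little virus to processed uninfected extract to confirm that survivors could grow. Both controls must be positive.

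Inoculate fresh permissive cells with the retained material. Allow ample time for this virus to multiply, preferably through further passages, and plaque-assay the supernatant. One positive replicate disqualifies a buffer, whatever its titre. Transfer extracts only after a buffer passes and biosafety approval is granted.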